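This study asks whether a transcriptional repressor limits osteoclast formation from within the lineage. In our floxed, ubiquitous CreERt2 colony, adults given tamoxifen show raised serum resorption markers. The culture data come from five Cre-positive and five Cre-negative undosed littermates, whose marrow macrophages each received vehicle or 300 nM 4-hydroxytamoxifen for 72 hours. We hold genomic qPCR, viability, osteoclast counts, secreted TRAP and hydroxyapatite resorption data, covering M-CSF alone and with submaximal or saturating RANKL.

**Rationale.** Marrow cultures become ambiguous when the gene is lost throughout the donor before harvest. Precursors can then retain the influence of abnormal stroma or circulating factors, which may generate an entire phenotype even in defined medium. Our culture donors were undosed, so their cells developed in animals with the gene intact. We will proceed with a standard factorial comparison and interpret it as an effect within the cultured cells.

**Quality checks.** We will use genomic qPCR to confirm that the allele is intact in vehicle wells and efficiently removed in treated Cre-positive wells. Viability should be similar across groups, and wells with M-CSF alone should contain essentially no osteoclasts.

**Outcomes.** The primary outcome will be TRAP-positive cells with at least three nuclei at submaximal RANKL, where a ceiling is less likely to conceal an increase. Secreted TRAP, resorbed area and responses to saturating RANKL will be secondary.

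**Estimation.** The mouse will be the unit of analysis.

1. We will average technical replicates within each mouse and condition.
2. We will subtract each mouse's vehicle value from its treated value.
3. We will subtract the mean Cre-negative change from the mean Cre-positive change, removing effects of the compound itself.
4. We will calculate a 95% Welch confidence interval from the two sets of five changes.

**Interpretation.** A positive estimate whose interval excludes zero will be reported as support for a cell-intrinsic restraint on differentiation. It will need no qualification about prior life in a mutant animal. A narrow interval around zero will point towards other cells as the source of the raised serum markers, while leaving open roles in earlier progenitors or roles requiring signals our medium lacks. A wide interval spanning zero will be reported as inconclusive.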